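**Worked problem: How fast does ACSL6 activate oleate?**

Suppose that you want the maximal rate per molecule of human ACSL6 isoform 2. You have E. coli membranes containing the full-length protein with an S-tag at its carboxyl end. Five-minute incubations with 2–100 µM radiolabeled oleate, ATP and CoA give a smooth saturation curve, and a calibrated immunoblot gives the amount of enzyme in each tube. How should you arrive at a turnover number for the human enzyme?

Dividing Vmax by the amount of enzyme gives the turnover number of the fusion protein. That may be far below the native value, because ACSL6 with a short carboxyl-terminal tag can be around ten times less active than ACSL6 tagged at the amino end. Enough activity remains to produce a convincing curve.

The solution therefore begins with cloning. Encode a start codon, hexahistidine, a short linker and all of ACSL6, followed immediately by a stop codon. Prepare separate membranes containing this protein, the S-tagged protein and untagged ACSL6, along with an empty-vector control. Quantify the proteins with the same anti-ACSL6 antibody, adding the bands near 70 and 140 kDa. Repeat the oleate series at less than 20% conversion and calculate:

Specific activity = (sample rate − empty-vector rate) / ACSL6 amount.

Fit each curve, expressing product and enzyme in moles to obtain turnover. Accept the histidine-tagged result if it matches the untagged one, and otherwise report the latter.

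Do not simply multiply the original answer by ten. Support for that factor is thin, and findings vary among laboratories. Your three curves will show whether it applies.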